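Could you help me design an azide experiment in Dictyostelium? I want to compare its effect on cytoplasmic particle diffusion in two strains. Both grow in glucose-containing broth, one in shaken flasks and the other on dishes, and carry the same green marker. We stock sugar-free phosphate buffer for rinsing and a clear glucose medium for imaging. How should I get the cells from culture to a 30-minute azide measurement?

Your strains could easily take different paths to the microscope, with one grown and rinsed differently from the other. Feeding and handling leave states that outlast them, so a common final medium doesn't guarantee a common response. Rat visceral fat shows this: tissue from a fasted donor can ignore angiotensin II even in standard culture, probably because a relay protein is depleted.

Your buffer rinse could be such a fast. In budding yeast, azide added directly lowers messenger RNA particle diffusion by about 60%, whereas the same dose in glucose after sugar-free washing lowers it by about 30%. The likely reason is greater cytosolic acidification with direct addition. Amoebae may differ, but I'd suspect that a more thoroughly rinsed strain could look falsely resistant.

Make delivery something you test and then fix. Grow both strains the same way, and split a culture of one. Add azide directly to half, and give the rest the same dose in glucose medium after rinsing. Keep final medium, pH and timing equal, with an azide-free control for each. Measure diffusion, ATP and cytosolic pH, then choose one route for both strains and record every rinse.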